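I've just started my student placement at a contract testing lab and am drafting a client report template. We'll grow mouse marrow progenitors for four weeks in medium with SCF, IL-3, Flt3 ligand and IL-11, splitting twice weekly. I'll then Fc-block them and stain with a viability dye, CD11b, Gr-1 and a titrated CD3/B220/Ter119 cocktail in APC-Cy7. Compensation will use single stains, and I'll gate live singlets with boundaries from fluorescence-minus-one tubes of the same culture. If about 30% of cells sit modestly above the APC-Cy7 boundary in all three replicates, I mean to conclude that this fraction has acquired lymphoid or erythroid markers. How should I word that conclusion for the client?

Start with what the boundary tells you. A fluorescence-minus-one tube shows how bright the cells look when the cocktail is left out. Because yours comes from the same culture, it accounts for autofluorescence, which can be considerable in cultured marrow, and for spread from the other dyes. Your viability and singlet gates deal with most dead cells and clumps. Breakdown of APC-Cy7 mainly moves signal into the APC channel, so it is an unlikely source of extra positives.

The step taken on trust is that antibody on a cell means its target is there. The control tube contains no cocktail, so it cannot show whether the cocktail simply sticks. Titration and Fc block reduce sticking, but the usual block covers CD16 and CD32, and cyanine tandem dyes can still bind to cells such as macrophages. Three antibodies sharing one dye add their backgrounds together. Replicates would not expose this, because each would stick in the same way.

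Now consider what will be in the flask. Four weeks in SCF and IL-3 strongly favors mast cells, with some other myeloid cells, and these are just the sort to give background binding. There is no erythropoietin to support erythroid maturation, no IL-7 for B cells and no Notch signal for T cells. Flt3 ligand can support B220-positive dendritic cells, so some real staining is possible, but even that would not establish lymphoid identity. A modest shift in 30% could also be one population sliding partly across the line.

Nonspecific binding is the likelier explanation, though unproven, so leave out the acquisition claim. Write: "Approximately 30% of live single cells showed low-level signal with the pooled CD3/B220/Ter119 reagent relative to the fluorescence-minus-one control. This may reflect nonspecific binding and does not establish lymphoid or erythroid marker expression." Add one control tube, replacing the cocktail with concentration-matched APC-Cy7 isotype antibodies, and report it alongside.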